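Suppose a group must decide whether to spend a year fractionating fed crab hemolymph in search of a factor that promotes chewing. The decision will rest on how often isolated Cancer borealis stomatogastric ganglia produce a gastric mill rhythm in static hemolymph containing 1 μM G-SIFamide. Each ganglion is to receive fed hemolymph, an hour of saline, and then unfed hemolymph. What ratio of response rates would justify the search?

A ratio taken straight from this schedule could show a tenfold benefit of feeding where there is none. Let F and U be the probabilities that a fresh ganglion responds in fed and unfed hemolymph. The first incubation estimates F. It also largely prevents the peptide from eliciting the rhythm again, so the second estimates rU, where r is roughly 0.1. Therefore:

Observed ratio = F/(rU) ≈ 10 × F/U.

Even when F equals U, there appears to be a factor worth purifying. Dividing by ten is no repair, because r is only approximate. Nor does renewed pyloric acceleration show that r equals one, since that response outlasts the loss.

The term r disappears only when there is no earlier strong exposure. So randomize fresh ganglia to one hemolymph type each. Count those showing long inferior cardiac bursts with pyloric interruptions and coordinated gastric neuron firing, and divide by the number tested in each group to estimate F and U. Base the fractionation decision on that ratio and its confidence interval, proceeding only if they support a real increase.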